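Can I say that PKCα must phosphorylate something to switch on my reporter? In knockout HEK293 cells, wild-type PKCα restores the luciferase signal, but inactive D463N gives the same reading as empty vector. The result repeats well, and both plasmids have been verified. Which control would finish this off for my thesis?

**Best answer:** Most people would blot for expression and priming phosphorylation, but D463N can pass both checks while losing non-catalytic functions. It binds ATP over 1,000 times more weakly than wild type. D463H, also inactive, loses about 100-fold and tends to reproduce or amplify wild-type behavior.

Your key control is therefore to run both mutants, wild type and vector at matched protein levels. Titrate ATP and ADP against the purified proteins, and estimate ATP occupancy as [ATP]/([ATP] + Kd).

Published experience is mixed, so check regulation in your cells. Compare dephosphorylation, degradation and solubility in 1% Triton X-100 at 0, 4 and 24 hours of 500 nM PMA, and put more trust in the mutant resembling wild type.

If either restores the signal, catalysis is dispensable there, although D463H's gain of function could provide a bypass. Look for excess signal at endogenous expression. If neither does, including a normally regulated one, seek confirmation with acute inhibition, which can itself affect conformation. Until then, report only that D463N failed to rescue and give both explanations.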